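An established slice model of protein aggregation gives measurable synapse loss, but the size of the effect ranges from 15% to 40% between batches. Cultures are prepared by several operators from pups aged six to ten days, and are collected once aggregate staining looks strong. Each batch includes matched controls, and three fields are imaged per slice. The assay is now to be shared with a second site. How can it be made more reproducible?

Start by fixing the collection day and narrowing the donor age. Matched controls cannot correct for batches being at different stages of disease, and "strong staining" is a subjective endpoint. I would make these changes, in order of likely benefit:

1. Collect at a fixed interval after inducing aggregation, also on a fixed culture day. Choose it from one time course, ideally where synapse loss levels off but before neurons die. Record aggregate load as a separate outcome.
2. Use a narrow age window, such as P6 to P7, because age affects slice survival and synapse maturation.
3. Sample more consistently, since three fields can be noisy. Take about six stacks at predefined positions in one subregion and layer, at a fixed depth, with blinded, automated counting. Spread each pup's slices across conditions and treat the pup as the experimental unit.
4. Standardize handling with a filmed protocol covering dissection time, slice thickness, medium volume and feeding. Set slice exclusion criteria before treatment.
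5. Reserve shared lots of serum, inserts and antibodies. If you use seeds, make single-use aliquots and standardize sonication. Move this to the top if effect size tracks seed lot.

To find the main cause quickly, plot existing batch effects and their confidence intervals against collection day, age, operator and reagent lot. Widely overlapping intervals would suggest that much of the spread is sampling noise. Then have two operators prepare slices from the same litter, and stain and image them together.

Before transfer, train the second site in person and exchange fixed slices and image files, which separates measurement differences from culture differences. Each site should then run at least three independent batches against agreed criteria for control health, aggregate load and synapse loss. Do not discard batches merely for showing a small effect.

If variation persists, include batch in the analysis and power studies for an effect near 15% to 20%.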